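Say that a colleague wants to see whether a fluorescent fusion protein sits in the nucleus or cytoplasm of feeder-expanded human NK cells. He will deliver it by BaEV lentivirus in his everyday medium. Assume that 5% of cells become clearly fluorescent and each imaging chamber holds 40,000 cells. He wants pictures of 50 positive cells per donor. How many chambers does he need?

Positive cells arise as a fraction f of the N cells plated, so a chamber contains about N × f of them. When that product falls short and vector is limited, transducing in medium thickened to 3 centipoise with methylcellulose raises f severalfold. Here, however, N × f = 40,000 × 0.05 = 2,000, which is forty times his requirement. Localisation is read cell by cell, so a larger positive fraction would not change the answer. He should keep his everyday medium and plate one chamber per donor.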